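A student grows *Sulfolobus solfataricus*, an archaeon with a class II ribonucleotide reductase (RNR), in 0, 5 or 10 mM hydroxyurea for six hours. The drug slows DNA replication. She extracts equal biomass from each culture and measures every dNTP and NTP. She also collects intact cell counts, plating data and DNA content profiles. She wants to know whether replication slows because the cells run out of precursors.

**Question 1. What should she expect if hydroxyurea spares this RNR?**

Synthesis would continue while incorporation slows, leaving a surplus. As a rough guide, dATP, dGTP and dTTP should double or triple relative to total NTPs, while dCTP may drop by up to half. Evidence is thin and other systems differ, so she must verify each pool across doses and times.

**Question 2. Why can she not simply compare amounts per unit of biomass?**

Dead cells add mass after their nucleotides are gone, so killing can resemble RNR inhibition. She should test whether summed NTPs are proportional to intact cell counts across cultures. If so, she divides each treated dNTP/ΣNTP ratio by its untreated counterpart. If not, she uses amounts per intact cell, since rising NTPs would depress the ratios and falling NTPs would inflate them.

**Question 3. Which outcome would support starvation?**

Marked declines in several properly normalized dNTPs would support it. Three increases with a modest dCTP decline would argue against general starvation. She should also inspect the profiles for early S phase accumulation, which can shift average pools.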